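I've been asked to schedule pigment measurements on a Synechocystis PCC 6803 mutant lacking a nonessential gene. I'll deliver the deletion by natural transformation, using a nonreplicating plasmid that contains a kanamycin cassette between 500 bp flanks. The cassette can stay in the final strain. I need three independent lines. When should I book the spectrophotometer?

The date depends on converting every copy of a many-copy target, and a process with limited capacity can leave that unfinished. Inducible Cas9 editing has this trouble. Weak PconII designs probably make too little enzyme for twenty-odd chromosomes, which is why I'd choose Ptrc with its full leader and riboswitch B for markerless work, then cure with nickel-induced, LVA-tagged MazF.

But that failure needs an induced nuclease to be driving the conversion, and I have none. Recombination inserts my cassette, and continued selection enriches it. There's no expression level to balance and no replicating vector to cure.

I'll restreak three transformants on increasing kanamycin as usual, confirm segregation by PCR, and book provisionally for about two months out.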